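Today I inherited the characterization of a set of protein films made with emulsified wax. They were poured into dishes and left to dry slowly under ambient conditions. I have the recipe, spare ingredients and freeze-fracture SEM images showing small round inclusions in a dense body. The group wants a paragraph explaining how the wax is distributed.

What do the inclusions actually tell me? They establish only that some wax is inside. These images show the contours of a break, and a change in composition need not leave a contour. I could be looking at three layers and seeing one.

I therefore need to make the wax visible by color. I will remake the films with Sudan III added to the lipid beforehand, preserving the slow drying. Then I will inspect sections under differential interference contrast at around 200×, with a lipid-free blank to expose edge artifacts. I must look at the dish side as carefully as the air side, because upward creaming does not rule out a bottom band.

Leftover emulsion can stand beside the dishes until they are dry, to reveal any colored cream. Each face also gets several SEM fields at 1000–2500× to find patchy crusts. Wetting, gloss and vapor permeability relative to the blank will be secondary evidence.

Support for overlooked layers is slim, so I will keep an open mind. My paragraph will say "partly stratified" if bands accompany the inclusions, and "dispersed" only if stain extends throughout and the surfaces concur.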